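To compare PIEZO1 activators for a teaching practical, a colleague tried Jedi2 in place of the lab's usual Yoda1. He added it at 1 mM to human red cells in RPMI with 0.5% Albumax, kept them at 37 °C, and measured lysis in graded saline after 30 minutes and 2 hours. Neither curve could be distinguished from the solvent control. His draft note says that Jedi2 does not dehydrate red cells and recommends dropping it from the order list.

The experiment stopped too soon to support that conclusion. In this medium, even 1 µM Yoda1 leaves fragility apparently unchanged for about 3 hours and produces detectable dehydration only at around 6. Its familiar half-hour response belongs to saline with 2 mM calcium. RPMI contains just 0.42 mM, which probably slows potassium loss through the Gardos channel, although other ingredients may contribute. Jedi2 at 1 mM appears to be similarly slow. The evidence for that is slim, so he should establish the timing directly.

He should repeat the incubation with about four donors, taking treated and solvent samples at 0.5, 3, 6 and 24 hours. Alongside it, he needs a positive control of 1 µM Yoda1 for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4.

For each pair, he should fit sigmoids and subtract the solvent's half-lysis tonicity from the treated value. A negative late difference indicates dehydration, which wet and dry pellet weights can confirm. If the saline control also fails, he should check the reagents and assay before judging Jedi2.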